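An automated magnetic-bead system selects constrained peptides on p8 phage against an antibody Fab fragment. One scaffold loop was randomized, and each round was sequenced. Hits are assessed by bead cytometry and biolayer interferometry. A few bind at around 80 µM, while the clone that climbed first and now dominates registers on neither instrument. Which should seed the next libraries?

A per-round advantage r multiplies a clone's relative abundance by rⁿ over n rounds. Avidity lets very weak binding supply that advantage, whereas neither instrument compounds its signal. Negative readings therefore cannot disqualify the dominant clone, so advance it with the best measured binder.

Growth also contributes to r, and successful precedent is sparse. Hence, test competition with a confirmed peptide, and pan single-position NNK variants with and without Fab, requiring target dependence.

Unselected loops could add contacts, so randomize each separately, fixing the binding loop. Because recovery needs avidity, improve on p8 before trying p3.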